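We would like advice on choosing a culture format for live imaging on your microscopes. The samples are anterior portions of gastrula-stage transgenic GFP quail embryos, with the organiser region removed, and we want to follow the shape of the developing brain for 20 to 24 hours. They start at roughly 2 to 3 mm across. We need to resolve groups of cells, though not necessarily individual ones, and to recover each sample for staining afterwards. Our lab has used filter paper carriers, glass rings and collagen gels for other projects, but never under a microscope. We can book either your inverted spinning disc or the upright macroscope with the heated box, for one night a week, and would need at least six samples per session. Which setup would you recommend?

I'd use the upright macroscope, with each sample on its own vitelline membrane and filter paper carrier over agar-albumen. It resolves groups of cells and keeps the whole tissue in view as it thickens and folds, and the carrier lifts straight into fixative. The spinning disc would need tiling and lose the deeper folds.

Pour about 2 mm of agar-albumen into a six-well plate, and keep the membrane taut and some area opaca attached. Start ventral side up, which is the most forgiving, and try one dorsal side up if the foregut obscures the brain. Six positions need a motorised stage; without one, cluster small carriers in one dish at lower zoom.

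If your excision leaves a midline slot, push its edges together and limit spreading with a close ring of spots burned into the membrane (soldering iron, about 250°C). Otherwise the neural halves can collide and bulge backwards, inverting the brain. This is a chick method, so try it on a few quail first.

Run at 37.5 to 38°C, measured beside the samples, with water between the wells and no CO2. Take five to seven planes about 50 µm apart every 10 minutes, at 2 to 4 µm per pixel. Condensation is the likeliest spoiler, so use a heated lid or an anti-fog coating, and refocus after an hour's settling.

Keep a few siblings in your incubator on the first night to distinguish imaging damage from surgical effects. If you later need single cells, use the spinning disc at 10x with very thin agar on glass. Collagen is the fallback for pieces that won't stay attached, though it can alter their shape.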